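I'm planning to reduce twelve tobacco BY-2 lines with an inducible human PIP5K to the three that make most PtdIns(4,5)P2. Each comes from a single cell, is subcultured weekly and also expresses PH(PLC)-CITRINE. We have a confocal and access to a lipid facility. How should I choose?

Mixed cell populations often spoil such rankings, but yours are clonal.

Be wary, though, of the convenient option, a reporter that must itself respond before anything shows. Where it can't, real activity goes unrecorded. Reporter cells can likewise miss α-synuclein aggregates in brain extracts, possibly because the aggregates grow more slowly than the cells divide. Your reporter has to bind the new lipid, so imaging could cost you productive lines.

In Arabidopsis roots, PH(PLC) can stay cytosolic despite a very large rise driven by a human PIP5K, and the reason is unsettled. BY-2 may or may not behave alike. Send all twelve and the parent for phosphoinositide mass spectrometry, induced and mock-treated, in triplicate. Choose by the rise in PtdInsP2 and in its ratio to PtdInsP. Comparing these with images would test your sensor. Treat loss of a PtdIns4P sensor from the plasma membrane as corroboration only.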